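DNA fiber assays are meant to reveal how well cells keep copying damaged DNA. With the drug illudin S, a vulnerable mutant looks nearly normal immediately after treatment. Its defect emerges over the following hours, probably because the drug must be converted to an active form before it does harm.

Recordings from rat brain slices have a comparable difficulty. The ability to weaken synapses builds up after cutting, possibly through calcium changes, and builds more slowly in old animals. An early comparison thus understates what old tissue can do. Both assays can mistake an unfinished response for the final one.

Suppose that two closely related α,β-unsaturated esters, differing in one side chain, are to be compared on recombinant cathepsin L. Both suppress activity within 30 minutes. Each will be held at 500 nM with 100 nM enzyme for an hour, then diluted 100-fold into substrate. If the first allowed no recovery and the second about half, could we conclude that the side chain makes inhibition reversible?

The two compounds face a common deadline that is known to suit only one of them, so a difference in pace could appear as a difference in kind. The second ester stands where the aged slice does: it receives equal time, but perhaps too little. Its enzyme may be inhibited without yet being permanently modified, and chemists would then pursue a change of mechanism that does not exist.

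Such esters can take hours to become irreversible after activity has vanished, probably because the final bonding step is slow, and close analogues can differ widely. Run both 1-hour and 12-hour preincubations. Normalise each to vehicle of the same age, since untreated enzyme can lose roughly 40% over the longer wait. Stable, substantial recovery would support reversibility over that period. A fall towards zero would suggest slow inactivation, to be checked by native mass spectrometry after removing free inhibitor.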